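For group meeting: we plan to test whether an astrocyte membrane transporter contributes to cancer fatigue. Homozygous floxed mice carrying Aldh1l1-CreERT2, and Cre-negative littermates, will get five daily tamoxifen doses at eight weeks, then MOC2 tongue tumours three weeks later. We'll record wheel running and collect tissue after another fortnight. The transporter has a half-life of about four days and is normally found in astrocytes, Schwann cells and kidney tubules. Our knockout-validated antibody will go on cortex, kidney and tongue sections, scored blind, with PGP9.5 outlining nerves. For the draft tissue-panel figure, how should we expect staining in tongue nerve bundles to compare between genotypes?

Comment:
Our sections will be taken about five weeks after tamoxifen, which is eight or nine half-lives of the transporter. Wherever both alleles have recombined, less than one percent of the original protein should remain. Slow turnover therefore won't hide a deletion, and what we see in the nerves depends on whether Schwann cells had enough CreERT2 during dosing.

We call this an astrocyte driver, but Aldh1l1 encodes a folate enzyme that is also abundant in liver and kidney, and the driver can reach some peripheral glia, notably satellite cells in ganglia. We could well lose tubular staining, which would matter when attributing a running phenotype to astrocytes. Could the same happen along the nerves? Nothing in our design protects Schwann cells if they express the driver, and we can't infer whether they do. It had to be shown experimentally that Aldh1l1-CreERT2 can lower a floxed protein in tongue nerves, and that Aldh1l1 overlaps with the Schwann cell marker S100 in tumour-bearing tongue. That evidence is narrow and leaves the efficiency unknown.

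We should expect reduced staining in Cre-positive bundles, perhaps well short of complete loss, and we'll draw the panel that way. An Aldh1l1 and S100 co-stain beside the blind genotype comparison will check this in our own mice. Meanwhile, we'll treat Schwann cells as a possible contributor to any running difference.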